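An egg containing the drug metronidazole can lose over half of that residue during a month in the fridge. Nobody knows the mechanism. The analyst adds a standard at extraction, recovers it beautifully, and reports too little drug. A control can only witness what happens after it joins the sample, and samples can change well before then.

Now take a different bench.

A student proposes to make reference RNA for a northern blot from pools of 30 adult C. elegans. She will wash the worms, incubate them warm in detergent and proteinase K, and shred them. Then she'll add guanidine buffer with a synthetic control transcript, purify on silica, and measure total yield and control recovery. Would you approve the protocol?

Notice that her sample also waits unprotected before the control arrives, so anything lost early goes unrecorded. The digestion is her fridge, and intact worm RNA is her drug. We are matching a pattern here, and her damage probably comes from nucleases acting during slow lysis. Both checks could pass while her bands smear, and she might blame the probe.

I would send it back. That incubation substantially degrades worm RNA while leaving the yield unchanged, and shredding doesn't rescue it. Milling undigested worms recovers roughly as much, essentially whole. She should try dropping them into 350 microlitres of RLT with one percent beta-mercaptoethanol and a five-millimetre steel bead, then milling immediately, twice for two minutes at 20 to 30 hertz. After purification, she should examine three pools by electrophoresis and require a quality number of eight or higher.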